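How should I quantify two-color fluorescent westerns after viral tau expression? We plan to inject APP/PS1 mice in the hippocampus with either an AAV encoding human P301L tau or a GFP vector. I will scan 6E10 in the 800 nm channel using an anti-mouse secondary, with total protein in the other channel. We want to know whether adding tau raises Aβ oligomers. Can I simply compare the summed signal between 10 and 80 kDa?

Split that range into individual bands and drop any near 55 kDa from the Aβ sum. Hippocampal lysate from PS19 mice, which have human tau but no human APP, produces a 6E10 band there. Viral P301L tau and fluorescent detection may behave differently, but a similar signal in your tau group would mimic the very increase you are testing.

The favored explanation is 6E10 recognizing human tau. Your secondary picking up mouse IgG is also possible. Exclusion covers both, at the price of missing any true Aβ of that size.

To investigate the band, give wild-type mice the same tau vector, matching age, region and extraction. Load their lysate, experimental lysate and untreated wild-type lysate equally on twin membranes. Skip 6E10 on one and scan both identically. If the band survives omission, deplete IgG and rerun. If it needs 6E10 and occurs with tau alone, try tau immunodepletion against a mock. If the controls are empty, use an end-specific Aβ antibody, as 6E10 also sees APP fragments.

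Count it only once you have shown it is Aβ.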